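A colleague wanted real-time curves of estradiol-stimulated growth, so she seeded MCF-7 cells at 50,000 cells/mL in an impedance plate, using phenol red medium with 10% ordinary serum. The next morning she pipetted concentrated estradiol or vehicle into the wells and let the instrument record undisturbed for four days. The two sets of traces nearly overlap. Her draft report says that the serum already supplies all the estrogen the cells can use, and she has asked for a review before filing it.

Overlapping traces can arise when breast cancer cells sit in the same medium for days. They release unidentified factors that promote growth and blunt the estradiol response, whichever instrument is watching. Her conclusion is therefore premature, especially as 10% serum contributes only about 7 pM estradiol and phenol red adds little activity.

She should repeat the run near 10,000 cells/mL. After overnight attachment, she should remove essentially all the medium and immediately add warm, fresh medium containing 1 nM estradiol or matched solvent. Most importantly, she should pause the recording and repeat that complete exchange every 24 hours, vehicle wells included. Further spikes, a higher dose or extra volume would leave the secreted factors in place.

The evidence for this comes mostly from short MTT assays in one laboratory, so she should include unchanged wells and try two densities. For each condition, she should calculate (treated − blank)/(vehicle − blank) midway and at the end, once the traces have settled after feeding. Cell counts should confirm the result, because impedance also reflects shape and attachment.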